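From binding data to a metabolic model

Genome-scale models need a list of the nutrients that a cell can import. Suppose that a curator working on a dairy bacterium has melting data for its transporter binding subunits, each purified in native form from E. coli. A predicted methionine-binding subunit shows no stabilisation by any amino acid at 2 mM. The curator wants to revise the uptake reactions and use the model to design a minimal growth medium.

The methionine reaction should remain until the negative result has been checked with stripped protein. A subunit that retains an amino acid from its expression host can appear indifferent to its own substrate, and deleting the reaction would pass that error into the medium design. Theory predicts some stabilisation from excess ligand even then, but shifts on the order of 10 °C can remain entirely hidden.

The essential request to the laboratory is for about four consecutive, strongly agitated dialyses, followed by the same amino acid panel with 20–40 µM protein. Should that fail, the sample is unfolded in 6 M guanidine hydrochloride, refolded by two dialyses, filtered, checked for cooperative melting and retested. Compounds giving at least about 2 °C, and their relatives, are verified by calorimetry before entering the model.

A subunit that still does not respond is screened against other classes and meanwhile recorded as unassigned. The prevalence of retained ligand is poorly established, so mass spectrometry is worthwhile when a prediction hinges on one assignment.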